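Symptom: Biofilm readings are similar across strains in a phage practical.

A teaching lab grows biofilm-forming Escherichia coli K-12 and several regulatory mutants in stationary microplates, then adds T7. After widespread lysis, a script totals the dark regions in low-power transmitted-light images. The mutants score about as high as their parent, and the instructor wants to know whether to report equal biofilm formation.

**Possible cause:** The script may be counting cells that aggregated without matrix after lysis. Such bodies can be large and confined to matrix-deficient strains, filling in the very difference being measured. This behavior is not established for E. coli with T7, so test for it directly.

**Diagnosis:** Repeat the full run with a matrix-null strain, with and without T7. E. coli has several matrix components, so more than one synthesis pathway may need deleting. Large dark bodies in the infected null show that the script accepts things other than matrix-dependent biofilm. Clean phage-free wells do not rule this out.

**Remedy:** Measure those bodies and the parent's colonies at several times. Select a largest permitted area that removes the former and preserves the latter. Reprocess every well with it, totaling inverted intensity within permitted objects and listing aggregates separately.

**Verification:** Fresh null wells should give almost no signal, while merged parental colonies and small mutant colonies should still register. Check that slightly different limits and a matrix stain give the same ranking. If the parent forms a sheet, or the sizes overlap, switch to matrix labeling.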